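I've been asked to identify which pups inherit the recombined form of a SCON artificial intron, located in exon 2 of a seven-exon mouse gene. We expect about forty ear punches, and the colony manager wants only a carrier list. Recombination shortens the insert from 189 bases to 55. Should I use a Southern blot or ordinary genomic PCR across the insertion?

A donor planted inside an exon makes me pause, because it can splice to the following exon and take the rest of its own with it. The remnant would then vanish from the message. Reports differ between alleles, so anyone claiming intact expression should check the junction of exons 2 and 3.

It may well happen in these pups. But it could only mislead me if my answer depended on RNA or protein, and I'm asking which DNA they inherited. Splicing leaves the chromosome untouched.

Either method would work, and PCR needs much less tissue and time. I'll use flanking primers with the usual genotyping controls, and list pups with a band 55 bases above wild type.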